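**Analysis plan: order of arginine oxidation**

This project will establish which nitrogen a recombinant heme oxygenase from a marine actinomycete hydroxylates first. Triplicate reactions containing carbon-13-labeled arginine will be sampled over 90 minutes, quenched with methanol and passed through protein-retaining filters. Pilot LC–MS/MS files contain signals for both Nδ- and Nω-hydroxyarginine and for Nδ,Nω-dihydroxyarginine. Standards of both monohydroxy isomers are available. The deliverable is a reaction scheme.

Detection alone will not qualify an isomer as an intermediate, because dihydroxyarginine can revert nonenzymatically to monohydroxy forms that retain the carbon label. Before assigning order, we will assay each filtrate immediately, hold it at room temperature, and repeat the measurement at four hours, 24 hours and seven days. Isomer-specific signals will be normalized to an internal standard. Any isomer that accumulates as dihydroxyarginine is lost will be recorded as having a nonenzymatic source, and connected directly to arginine only on independent evidence. Because prior support is only correlational, neither isomer is ruled out beforehand.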